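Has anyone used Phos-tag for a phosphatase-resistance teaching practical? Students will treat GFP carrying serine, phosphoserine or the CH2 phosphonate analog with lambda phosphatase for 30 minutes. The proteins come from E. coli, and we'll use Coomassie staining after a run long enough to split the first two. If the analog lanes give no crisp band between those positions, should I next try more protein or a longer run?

Best answer: Both options assume that you know where a substitute belongs from its resemblance to the original. When a position is only inferred, a missing band may mean that the inference is wrong, and pushing the same method harder can make matters worse.

The intermediate position comes from the phosphonate's higher second pKa. Yet GFP with this analog can migrate far more slowly than either natural form, and extended running blurs its band. The mechanism is unknown, and the pattern isn't established for every site. Your students could end up believing that the resistant protein had been degraded or was never made.

Try a shorter run first, and look higher. Begin with an 8% Phos-tag gel at 25 mA for about 100–120 minutes, with all three untreated proteins as standards. Stain the entire resolving gel and choose the earliest stop that leaves the analog compact and well separated. Let serine and phosphoserine run together, and have students score the high band, which should survive treatment. Use a second, longer gel to show phosphoserine being converted to serine.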